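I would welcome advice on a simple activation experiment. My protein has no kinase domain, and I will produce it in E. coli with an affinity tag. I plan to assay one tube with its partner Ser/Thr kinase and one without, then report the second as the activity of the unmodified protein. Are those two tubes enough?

They can show stimulation, but they cannot show that your starting protein is unmodified. At least one such protein, the ligase SINA2, comes from E. coli with Ser/Thr phosphate already supporting its activity.

Keep some as purified, and treat some with lambda phosphatase beside a mock. Remove the phosphatase and rephosphorylate a portion with your kinase and ATP. Measure phospho-signal and activity at equal protein input. Losing and regaining both means phosphate contributes. If either falls below the mock, report the dephosphorylated sample as your baseline.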